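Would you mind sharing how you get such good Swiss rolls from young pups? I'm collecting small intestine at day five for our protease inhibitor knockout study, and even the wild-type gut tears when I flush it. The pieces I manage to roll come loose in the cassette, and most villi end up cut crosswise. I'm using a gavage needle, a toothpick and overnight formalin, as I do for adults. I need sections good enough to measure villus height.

The biggest improvement will come from skipping the flush, because day-five gut is too fragile for adult handling. The crosswise villi probably follow from loose, twisted rolls.

- Dissect one pup at a time into cold PBS, trim the mesentery without pulling, and cut 3 to 4 cm lengths.
- Open each lengthwise with fine spring scissors on wet filter paper, then gently rinse the contents away.
- Flatten it villi up and wet it with formalin for a minute or two, so it firms slightly but still bends.
- Roll it villi inward around a smooth 27 to 30 gauge needle, keeping the edges aligned and the proximal end central. Wood snags the tissue.
- Secure it with a minutien pin and fix overnight as usual. Set it in 2 percent agarose or HistoGel, remove the pin, and process on a short biopsy cycle.
- Embed with the spiral flat against the mold, trim to mid-depth, and cut at 4 to 5 µm.

Measure 15 to 20 villi per region, blinded, choosing those with a continuous core from base to tip. Crypts are rudimentary at this age, so use the villus base as your landmark.

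If rolls still tear, fix unopened 5 mm pieces and embed them upright in agarose. Those cross sections are perfectly good for villus height.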